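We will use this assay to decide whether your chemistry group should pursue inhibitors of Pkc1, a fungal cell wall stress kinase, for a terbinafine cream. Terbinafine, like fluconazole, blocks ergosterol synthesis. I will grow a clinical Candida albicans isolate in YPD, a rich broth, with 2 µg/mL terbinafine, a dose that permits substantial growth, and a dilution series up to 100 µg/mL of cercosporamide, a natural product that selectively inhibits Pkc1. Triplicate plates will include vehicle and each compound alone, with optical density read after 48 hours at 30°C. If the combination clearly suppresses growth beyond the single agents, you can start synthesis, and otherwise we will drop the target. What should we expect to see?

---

The biology favors an enhanced effect. Terbinafine blocks squalene epoxidase, the resulting sterol imbalance stresses the membrane, and Pkc1 signaling helps Candida tolerate that stress. But dropping the target after a negative result assumes that both compounds stay active when mixed. Will they?

Terbinafine is a very greasy tertiary amine, substantially protonated in mildly acidic broth. Cercosporamide is an acidic, phenolic molecule that can form a delocalized anion. Opposite charges and aromatic surfaces could favor ion pairing or coaggregation, lowering free terbinafine. Fluconazole is neutral and much more soluble, so sharing a pathway with it offers little reassurance. Are the amounts sufficient to matter? With molecular weights near 291 and 331, terbinafine is about 7 µM and cercosporamide reaches 300 µM, a fortyfold excess. Since the terbinafine dose already permits substantial growth, even partial sequestration could remove the stress that makes Pkc1 necessary. Neither single-agent control would reveal that loss.

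Could cercosporamide simply fail to reach its target in rich broth? Uptake and efflux will cost potency, but the series extends thousands of times above its nanomolar enzyme potency, so that worries me less. Could it instead suppress growth alone and hide an interaction? The lower dilutions should cover that. And might 48 hours let inhibited cultures catch up? A slight delay could vanish, but suppression strong enough to justify a cream should persist.

My forecast is a substantial risk of little or no added suppression, even if Pkc1 is a good target, because cercosporamide may interfere with terbinafine. I am unsure of the exact chemistry, but confident that this pair alone cannot justify abandoning the program. I would run the assay with two additions: a structurally unrelated Pkc1 inhibitor, such as the less selective staurosporine, and a terbinafine test of a strain lacking or depleted of Pkc1 against its parent. If those show sensitization while cercosporamide does not, synthesis should proceed on a different scaffold.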